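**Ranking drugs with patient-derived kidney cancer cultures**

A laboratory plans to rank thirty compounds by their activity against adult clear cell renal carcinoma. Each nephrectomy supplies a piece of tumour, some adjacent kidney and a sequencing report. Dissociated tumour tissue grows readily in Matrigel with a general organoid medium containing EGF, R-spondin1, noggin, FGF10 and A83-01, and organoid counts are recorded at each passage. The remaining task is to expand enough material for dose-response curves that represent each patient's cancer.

The ranking depends first on which cells get expanded. Tumour pieces carry normal epithelium, which can take over in rich medium and give convincing curves for the wrong tissue.

Derive the screening cultures without A83-01 or R-spondin1 from the first plating. Both help normal kidney organoids, while tumour organoids generally form without them. Noggin and FGF10 are also dispensable. Keep EGF at 50 ng/mL. Although VHL loss induces the tumour's own EGFR ligands, most lines still need added EGF.

Because mutations can mislead in this way, confirm the recipe directly. Seed equal cell numbers from several tumours and adjacent kidney in rich medium and in versions lacking one factor each. After two weeks, divide each count by that sample's rich-medium count. Prefer omissions that leave tumour ratios near one, preserve morphology and lower normal ratios. Test them together over several passages.

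How much this protects mixed cultures is unknown. Before dosing, compare histology, mutations and copy number, including 3p loss, with the parent tumour. A declining VHL mutant allele fraction suggests normal overgrowth.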